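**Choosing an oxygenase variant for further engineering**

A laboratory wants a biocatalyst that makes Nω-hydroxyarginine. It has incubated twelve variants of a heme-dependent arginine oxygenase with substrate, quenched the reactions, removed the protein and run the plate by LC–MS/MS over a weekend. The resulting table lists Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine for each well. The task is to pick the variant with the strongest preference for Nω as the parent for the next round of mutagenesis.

The dihydroxy product spent up to a weekend waiting for injection. It can lose a hydroxyl without enzyme, so a well rich in Nω-hydroxyarginine may simply have held a good double hydroxylator or been injected late. Enzyme-free wells cannot expose this, because they contain no dihydroxy product.

Before ranking, repeat the reactions and inject each after the same short delay. Keep the protein-free supernatants at room temperature and reinject them after several hours, a day and a week, using an internal standard and isomer-specific fragments verified with standards. Any isomer that grows as dihydroxyarginine disappears has a nonenzymatic source.

To size that contribution, fit the calibrated dihydroxy concentration to D(t) = D₀exp(−kt) and calculate f, the Nω isomer gained per D lost. Breakdown supplies roughly f·k·∫D dt, integrated over incubation and handling. Shortlist variants whose Nω product clearly exceeds this amount.

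The evidence for reversion comes from one enzyme, and decay may differ before quenching. Check that your chosen parent makes the Nω isomer early, without lagging behind the dihydroxy product.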